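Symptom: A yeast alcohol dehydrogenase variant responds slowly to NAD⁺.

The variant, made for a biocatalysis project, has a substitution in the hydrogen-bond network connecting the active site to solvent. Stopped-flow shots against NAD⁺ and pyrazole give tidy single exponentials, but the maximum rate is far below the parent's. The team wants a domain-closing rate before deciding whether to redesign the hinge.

Repeat the measurement with traps of different chemistry, and take closure from the fastest. Once bound, pyrazole must lose a proton and form an adduct. That chemistry is first-order, so extra pyrazole cannot hurry it. A damaged proton relay can make it the slowest step while leaving the traces looking perfect.

1. Add trifluoroethanol, which deprotonates without forming an adduct, and caprate, which is already ionized, to the comparison. Confirm that both bind your enzyme.

2. Look for tryptophan quenching on closure, exciting at 295 nm and collecting at 320–340 nm.

3. Shoot about 2 µM sites against NAD⁺ plus trap, varying both. Try 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, extending the ranges if binding is weak. Treat the parent identically.

4. Fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), where A is NAD⁺ and L is trap. Omit the K_ia term if it is undetermined. Use a simple hyperbola if trap concentration makes no difference.

5. Compare k_lim and k_lim/K_A with the parent's, trap by trap. This is the decisive check, because a large loss confined to pyrazole implicates its chemistry.

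6. Monitor proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches this signal and increases with pH suggests deprotonation of the ternary complex.

7. Globally fit the fastest trap's curves by numerical integration, including cofactor binding, closure, trap binding and any deprotonation. Give each enzyme species its own fluorescence factor. Report the fitted closing and reopening constants, since k_lim need not equal closure, and check the implied dissociation constants against steady-state values.

Reject models needing very different closure constants for different traps, however well they fit one. This approach assumes binding after closure and rests on evidence from one mutant. Even your fastest trap may partly limit the rate, so label the constants as model-dependent. If all traps agree, keep the pyrazole assay.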